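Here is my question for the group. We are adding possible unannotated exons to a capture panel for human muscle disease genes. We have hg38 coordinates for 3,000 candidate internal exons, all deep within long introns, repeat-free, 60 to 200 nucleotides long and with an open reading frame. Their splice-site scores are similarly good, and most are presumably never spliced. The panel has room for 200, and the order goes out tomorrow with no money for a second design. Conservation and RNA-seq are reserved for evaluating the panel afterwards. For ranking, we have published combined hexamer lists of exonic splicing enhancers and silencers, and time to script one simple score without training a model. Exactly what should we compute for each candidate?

The candidates already have similar splice sites, open frames and no repeats, so the hexamers must do nearly all the sorting. The natural score is enhancer hits minus silencer hits, divided by the number of hexamer positions so that length alone earns nothing.

Suppose we computed that correctly and the panel still came back full of unspliced sequence. My first suspicion would be that we had ranked neighbourhoods. Enhancer and silencer lists differ in base composition, and intron composition varies widely across the genome. An ordinary fragment of an intron rich in enhancer-like words would score well without being distinctive at all. With mostly false candidates and only the top 7% retained, I think that could fill many slots.

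A real exon should instead stand out from its surroundings, since selection tends to favour enhancers and remove silencers inside it, while adjacent introns face no equivalent pressure. A chance pair of splice sites should enclose sequence much like its neighbours. We have coordinates, and every candidate lies deep in an intron, so that local comparison is available at almost no cost.

Subtracting a background does add noise, but a few hundred flanking bases should contribute less than the short candidate itself. Overlapping hexamers are correlated, yet counting them consistently is adequate for ranking. Short candidates will have noisier scores, although I would accept that over an improvised length correction. The splice signals themselves matter more, because a polypyrimidine tract would make the background look silencer-rich for reasons we have already selected on.

I would therefore compute the candidate's net density minus the pooled net density of its two flanks, and order the highest 200. Net density is enhancer matches minus silencer matches, divided by the number of six-base windows, sliding one base at a time. Use 200 bases on each side, skipping the 50 immediately upstream and the 10 immediately downstream. My one check would be that everything is read on the host gene's transcribed sense, including minus-strand genes. I am moderately confident this will beat the uncorrected score, though many selected candidates may still be unspliced.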